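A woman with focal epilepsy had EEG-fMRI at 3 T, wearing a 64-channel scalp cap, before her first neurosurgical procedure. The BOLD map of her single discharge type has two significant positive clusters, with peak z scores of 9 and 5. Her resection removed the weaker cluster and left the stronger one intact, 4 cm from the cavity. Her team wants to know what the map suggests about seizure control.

A hasty verdict of "indeterminate" would discard usable evidence, as the origin of the signal shows.

Discharges change local blood oxygenation, and a voxel's z score reflects that response relative to its uncertainty. If signal is preserved, a clearly dominant peak is therefore a reasonable candidate for the focus. Implanted contacts can break this link. They attenuate signal within about 1.75 cm at 3 T, so the important activation may rank second. That is why an intracranial map with only a weaker cluster resected supports no prediction.

This woman was recorded from the scalp, so no implanted contact could have altered the ranking, and the usual reading follows.

Confirm dominance by requiring 0.0813·z1 + 0.6135·(z1 − z2) > 1, where z1 and z2 are the two highest cluster peaks. Her values give 3.19, which passes. Then verify on coregistered images that the maximum was spared. Report the map as discordant, suggesting poorer seizure control.

Results vary between laboratories, so check this reading against your centre's earlier scalp cases.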